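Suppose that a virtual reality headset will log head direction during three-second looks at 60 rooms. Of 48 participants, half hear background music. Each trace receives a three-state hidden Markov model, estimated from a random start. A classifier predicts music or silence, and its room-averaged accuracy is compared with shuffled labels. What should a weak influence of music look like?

The labels are varied many times, but the models are produced only once. Anything done once contributes error that internal repetition cannot display. Rabbits immunized in separate batches, for instance, can yield antibodies of different potency from an identical vaccine. Nobody knows why, and reassaying one batch would never expose it.

Here the batch is one seed's collection of fits. In short gaze recordings, that seed can determine significance. Head movements plausibly share the problem, so a weak influence might look convincing in one run and absent in the next.

Test this by repeating the whole analysis under at least ten preselected seeds, each with about 2,000 participant-level shuffles. Confirm that shuffled accuracy stays near 50%. List all accuracies, chance levels and p-values, and label the result fragile if significance comes and goes.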